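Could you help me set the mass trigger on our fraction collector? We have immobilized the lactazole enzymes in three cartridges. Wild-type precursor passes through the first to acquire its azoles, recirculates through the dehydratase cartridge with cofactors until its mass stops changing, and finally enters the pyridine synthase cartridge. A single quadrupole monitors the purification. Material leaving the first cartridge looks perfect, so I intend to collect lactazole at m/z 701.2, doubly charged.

Expect your main product at m/z 692.2. With the macrocyclase confined downstream, the dehydratase has time to convert all five free serines, including the one normally spared. Preformed azoles do not prevent this, so you will mostly make Dha4-lactazole, which is 18 Da light.

Monitor 692.2, 701.2 and 710.2, and check whether cartridge two removes 90 Da or the native 72 Da. Merging only the last two cartridges should leave one serine too many, favoring 710.2. For native lactazole, expose the precursor to all the enzymes together.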